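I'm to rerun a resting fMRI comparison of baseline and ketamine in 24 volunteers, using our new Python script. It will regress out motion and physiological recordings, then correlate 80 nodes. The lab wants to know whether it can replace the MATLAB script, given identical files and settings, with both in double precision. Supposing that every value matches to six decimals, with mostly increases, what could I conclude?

Rounding is the obvious concern, but six decimals is far finer than anything we report. What catches my eye is agreement obtained within a single noise model. That misleads whenever it is taken to vouch for an answer that another method would shift. Retinal fluorescence lifetimes, for instance, can fit well yet lengthen when photons are pooled differently.

Ketamine's mostly positive changes may well turn mostly negative after independent component denoising, probably because regression leaves structured artefacts. That would matter to a claim about the brain. But my question is whether two programs perform the same calculation. Any artefact enters both identically, and no result from another clean-up could alter whether they match.

I could conclude that the new script reproduces the old on these data. I'll run both as specified, compare the matrices and sign off the replacement if they agree.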